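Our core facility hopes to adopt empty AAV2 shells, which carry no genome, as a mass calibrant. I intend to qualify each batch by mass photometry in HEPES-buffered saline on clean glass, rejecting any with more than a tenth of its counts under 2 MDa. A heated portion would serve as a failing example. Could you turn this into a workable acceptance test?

First check whether the light counts have a mirror image at negative mass, where the instrument records particles detaching. Full, unheated rAAV8 vector in phosphate-buffered saline on bare glass shows such a spread below 2 MDa even when ultracentrifugation detects no fragments. Should your shells do likewise, your cutoff would reject good batches.

For every sample, take matching capsid windows on either side of zero and compute detachments divided by landings plus detachments. Then run your HEPES buffer alone. An identical spread there calls for attention to the buffer or instrument. One that appears only with shells and follows detachment cannot be fixed by blank subtraction.

Put the heated portion through the same checks. Ordinary full rAAV8 sticks after heating above about 60°C and loses its mirrored spread, but that is not established for empty shells. Your failing example could end up looking cleaner than the stock.

Qualify batches on the position and width of the main peak, and reject for fragmentation only when sedimentation velocity ultracentrifugation confirms smaller species.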